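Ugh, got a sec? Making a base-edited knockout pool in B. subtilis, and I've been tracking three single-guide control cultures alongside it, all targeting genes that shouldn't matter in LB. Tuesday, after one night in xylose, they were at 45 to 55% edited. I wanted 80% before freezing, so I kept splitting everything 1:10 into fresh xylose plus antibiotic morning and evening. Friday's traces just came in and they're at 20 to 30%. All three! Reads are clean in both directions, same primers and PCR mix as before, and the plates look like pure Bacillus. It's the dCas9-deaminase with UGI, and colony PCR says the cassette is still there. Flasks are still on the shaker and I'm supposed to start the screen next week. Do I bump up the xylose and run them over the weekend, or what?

No, don't raise the xylose. Take the cultures off induction today, wash them, and freeze glycerol stocks. Three neutral targets falling together most likely means you're past the editing peak and edited cells are being outgrown. The deaminase with UGI is costly and mutagenic, so more induction favors cells that edit little or not at all, and your pool is probably being skewed the same way. Colony PCR can't see a point mutation or small frameshift in the cassette, but this could also happen with an intact editor if edited cells carry harmful edits elsewhere.

Here's what I'd do to keep next week alive.

- Restart from the uninduced pool, or retransform if you have none. If you saved live cells on Tuesday, those are also a good option.
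- Induce once overnight under the original conditions, with the three controls alongside. Keep at least 500 to 1,000 cells per guide at every transfer.
- Wash out the xylose, recover for two or three hours in LB with about 0.5% glucose to help repress the promoter, and freeze plenty of aliquots.
- On the controls only, try your usual xylose and a quarter of it, sampling at 4, 8, 16 and 24 hours to find the peak. It may come before morning.

To check the cause, streak one Friday control, pick about eight unedited colonies, and reinduce them beside the original strain. If they can't edit, they're escapers, and sequencing the editor, promoter and guide should usually show why. If they can, low expressers or lightly edited cells were probably just outgrowing the rest. Short induction is the fix either way.

Around 50% editing is workable for an enrichment screen. It's harder for dropouts, because unedited cells carrying the same guide limit depletion to about twofold, so you'd want several guides per gene and three replicates. If you really need 80%, delay a week and optimize on the controls first.

Run the screen without xylose, and sequence guide abundance after recovery as your time zero, so that changes during editing don't become hits. I'd keep Friday's pool only as an emergency backup.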